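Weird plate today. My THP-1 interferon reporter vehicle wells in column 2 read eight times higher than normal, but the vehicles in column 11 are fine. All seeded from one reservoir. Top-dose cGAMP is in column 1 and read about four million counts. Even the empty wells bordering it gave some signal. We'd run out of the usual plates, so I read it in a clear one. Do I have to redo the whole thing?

Probably not. This looks like light from column 1 leaking through the clear plastic, since empty wells also gave signal and your distant vehicles are normal.

If you have supernatant left, re-read it with fresh substrate in an opaque white plate, leaving a gap beside the top dose. If column 2 drops to normal, use the new readings throughout. If it stays high, suspect cGAMP or sample carryover and repeat the affected conditions. With a lytic glow assay, transfer the lysate while the signal lasts.

If nothing is left, use column 11 as your baseline and note why you excluded column 2. Strong responses are still usable as a rough result, but repeat the plate if you need an EC50 or weak responses next to bright wells.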